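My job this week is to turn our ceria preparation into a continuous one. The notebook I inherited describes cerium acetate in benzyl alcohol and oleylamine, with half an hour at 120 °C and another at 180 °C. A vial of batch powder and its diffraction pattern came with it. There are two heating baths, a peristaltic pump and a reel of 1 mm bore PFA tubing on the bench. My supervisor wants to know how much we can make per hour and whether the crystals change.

My first instinct is to pump the mixture straight through, but that will choke the hot tube with solids. Breaking it into droplets with water raises the worry of boiling, which tempts me to pressurize or cut the water back. I should do neither, because I want the boiling. The working explanation is that steam shoves the droplets along while the high-boiling organic liquid goes on reacting. So the outlet stays open.

I will dry the acetate and prepare it at about 0.05 M in a 7:3 mixture of the alcohol and amine by volume. That goes into one arm of an unheated T at 2 mL/min, and water goes into the other at 1.5 mL/min. Downstream I need nine meters, split equally among the 120 °C bath, the 180 °C bath and cooling. I will tie the end into a vented receiver and work behind the hood shield.

On paper, πr²L/Q gives around 40 seconds per zone. I need not match the half-hour holds, and steam makes that figure unreliable anyway. I will time a tracer and let yield decide whether the coils need lengthening.

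The yellow product should lie in the bottom layer, under an emulsion. After ethanol and cyclohexane washes, I will dry and weigh it. The ceiling is 0.05 mmol/mL × 2 mL/min × 172 mg/mmol, or 17.2 mg of oxide per minute. About a fifth of my powder will be water, ligand and carbonate, so I need thermogravimetry before quoting recovery.

My provisional answer is a gram of powder hourly, some twenty times a small batch's rate. Line broadening and electron microscopy against the old vial should show uniform, unclumped fluorite crystals, alike in shape but roughly twice as large.

The steam's role is only inferred, and long runs are uncharacterized. I will compare early and late fractions before calling the process steady.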